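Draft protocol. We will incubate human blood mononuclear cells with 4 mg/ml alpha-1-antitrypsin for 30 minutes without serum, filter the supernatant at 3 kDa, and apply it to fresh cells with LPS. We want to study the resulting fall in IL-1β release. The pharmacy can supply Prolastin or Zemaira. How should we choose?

Comments. Two manufacturing processes share one name here, and whatever that name leaves unspecified can decide a result. One brand of pentobarbital, for example, silences flow responses in rat arteries while another spares them, possibly because of additives.

Choosing by price could leave you nothing to study. Suppression tracks, and probably depends on, the free Cys232 thiol, which is abundant in Zemaira after its reducing purification step. Expect roughly none from thiol-poor Prolastin.

1. Disregard rankings from ATP-triggered release, which run the opposite way.
2. Assay each lot's thiols fluorimetrically after buffer exchange, dividing by protein molarity (about 77 µM at 4 mg/ml).
3. Pilot the thiol-rich lot, with the other as a within-donor comparator, and size the study from that result.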